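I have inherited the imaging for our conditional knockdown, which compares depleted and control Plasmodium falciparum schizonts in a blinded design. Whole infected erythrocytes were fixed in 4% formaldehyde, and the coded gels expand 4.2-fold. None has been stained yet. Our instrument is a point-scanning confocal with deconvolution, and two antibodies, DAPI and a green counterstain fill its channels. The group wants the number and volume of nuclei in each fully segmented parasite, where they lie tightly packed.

A quick DAPI threshold could fuse neighbours, giving me too few nuclei with inflated volumes, which might pass for a phenotype. I need borders between them. DyLight 488 NHS ester can supply those, provided I dilute it in 3% BSA/PBS. It then outlines host, parasite and nuclear membranes. Made up in PBS alone, it would favour protein-dense organelles even on a blocked gel.

Every coded gel therefore gets the same mixture after primaries: 10 µg/mL dye, secondaries and DAPI, all in 3% BSA/PBS, for 2.5 hours at room temperature under foil. After washing and re-expansion, I'll acquire planes 0.25 µm apart, calculate DAPI minus NHS, and generate automatically thresholded surfaces. I'll review them for fusions and splits before unblinding. Dividing by 4.2³, about 74, corrects the volumes for expansion, although they still describe DNA staining.

The improvement has no established size, so I'll first stain two pieces of a spare gel, one per diluent. On our confocal, I want clearer rims with BSA and no hollowing of nuclei after subtraction.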